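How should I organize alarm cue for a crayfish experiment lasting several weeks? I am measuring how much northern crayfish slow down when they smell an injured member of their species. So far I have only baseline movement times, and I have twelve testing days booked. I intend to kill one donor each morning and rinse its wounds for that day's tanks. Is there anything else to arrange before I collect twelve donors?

Each response you record reflects both the test animal and the donor it smells. Changing donors every morning makes donor differences inseparable from day differences. Wound rinse stays active for about a month frozen, so three donors can replace your twelve.

Take three animals, including both sexes, chill them for ten minutes, and kill them by midline splitting without anesthetic. Cut across both claw palms and three abdominal joints, flushing each cut face with 10 mL of water. Filter and pool the rinse, then immediately freeze daily aliquots and spares at −20°C.

Thaw one each morning, dilute it tenfold, and discard whatever remains after about 3.5 hours. Give 20 mL per 10 L of tank water, within about 5 cm of the crayfish. You will have 150 such doses.

Labs report mixed results with freezing, so run water controls throughout. Add food odor before the five-minute observations preceding and following the dose, and require 30 seconds of baseline movement. Active cue makes (after − before)/before for time moving more negative than water does.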